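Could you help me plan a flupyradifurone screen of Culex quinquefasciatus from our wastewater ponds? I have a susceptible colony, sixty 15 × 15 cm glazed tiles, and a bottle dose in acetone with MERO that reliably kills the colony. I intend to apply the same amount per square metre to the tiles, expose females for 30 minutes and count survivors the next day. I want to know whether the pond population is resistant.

Use your first tiles on the colony. Flupyradifurone with MERO is less potent on glazed tiles than in bottles in Anopheles stephensi, enough for susceptible females to look resistant. Assume your Culex need their own tile calibration.

Prepare a dose series with 2000 ppm MERO, covering several orders of magnitude. Extend it beyond 500 mg/m², because full kill will probably take more than that. Apply 1125 µl per tile, at a concentration in mg/ml equal to the target mg/m² divided by 50, and dry for an hour.

Use three batches of 10 colony females per dose, with your planned timings. Include untreated, acetone-only and MERO-only tiles, as this MERO level is above the WHO sublethal range.

Put your converted bottle dose in the series. Expect it to kill fewer than 98%, which rules it out for diagnosis. Then fit the whole curve and screen the pond females at twice the tile LC99.9, the first provisional dose worth trying.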